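A spot bleached into the fluorescent bonds joining two lipid membranes can stay dark, as though the bonds could not move. Yet they slide aside intact when an osmotic shock opens water blisters between the membranes. Bleaching tests only thermal motion, and blisters push much harder.

Steroid-treated zebrafish larvae can have normal-looking muscle until a spell of warmth makes them swim and fibres detach. At rest, they probably strain the weakened tissue too little to tear it. Each quiet test misses a property that emerges under load.

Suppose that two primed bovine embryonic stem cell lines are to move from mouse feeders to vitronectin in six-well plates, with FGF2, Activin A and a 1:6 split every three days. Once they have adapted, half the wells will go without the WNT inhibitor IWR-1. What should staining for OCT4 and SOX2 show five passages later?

The load in this case is chemical: WNT signalling, probably driven by the feeders. On feeders, cells deprived of IWR-1 lose both markers. On vitronectin they resemble the resting larvae, and can look just like controls while remaining vulnerable. Expect that the markers may persist, without taking this to mean that the line has outgrown its inhibitor everywhere. Not every laboratory gets this result, so test it whenever the culture system changes.

1. Grow each line with and without 2.5 µM IWR-1.
2. Duplicate both conditions with 3 µM CHIR99021 to activate WNT.
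3. Include withdrawal on feeders as a positive control.
4. Stain after four to five passages. CHIR99021 should remove the markers unless IWR-1 accompanies it.
5. Retain IWR-1 on feeders, and on vitronectin too if simple withdrawal causes marker loss.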